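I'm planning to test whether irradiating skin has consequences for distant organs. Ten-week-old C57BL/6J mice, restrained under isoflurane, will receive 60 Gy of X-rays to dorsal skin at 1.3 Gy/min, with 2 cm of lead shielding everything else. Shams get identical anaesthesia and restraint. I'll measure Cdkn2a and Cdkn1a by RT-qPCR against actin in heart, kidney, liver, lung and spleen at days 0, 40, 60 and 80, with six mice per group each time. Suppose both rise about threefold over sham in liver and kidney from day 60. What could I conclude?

I first want to know whether the liver and kidneys really are outside the beam. Local irradiation with lead shielding works most naturally on a limb or protruding tumour, which has nothing vital behind it. Dorsal skin lies over the viscera, but mouse skin is loose enough to be drawn clear as a fold, which is how I read shielding everything else. A simple window over the back would be different, since penetrating X-rays would deliver tens of grays beneath it. However, that dose across the liver and kidneys would probably also cause severe gut injury well before day 60.

With a fold, transmission through 2 cm of lead is negligible at cabinet irradiator energies. Scatter remains, and a rough allowance of up to 1% gives 0.6 Gy. I would expect a lasting threefold induction to need several grays, and direct exposure should also raise Cdkn1a within hours. Flat day 0 values, if collected a few hours after irradiation, would argue against it, and a dosimeter under the shield would settle it.

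Then I consider the assay. These markers were largely established in uniform cultured cells, whereas an organ's cell composition can change. A 60 Gy dose will probably produce a chronic, inflamed wound, so incoming macrophages could contribute Cdkn2a, which starts very low in young mice, and systemic stress could induce Cdkn1a. Either could plausibly reach threefold without resident cells becoming senescent. Actin would have to fall threefold in both organs to explain the result, which is unlikely and would show in its raw Ct values.

Provided the body is under the lead, I would conclude that severe local skin irradiation causes a delayed, indirect rise in senescence-associated transcripts in liver and kidney. Claiming senescence itself would need tissue staining that identifies the cells, and claiming an effect specific to radiation would need a comparable non-radiation wound.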